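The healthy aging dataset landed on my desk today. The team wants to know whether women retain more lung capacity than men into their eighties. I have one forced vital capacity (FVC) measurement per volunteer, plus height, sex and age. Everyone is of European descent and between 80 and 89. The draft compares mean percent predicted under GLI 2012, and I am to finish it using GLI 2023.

My first thought was that both sexes would move up together, leaving the gap intact. But that assumes the pooled prediction sits among the old ones, and nothing makes a refitted curve do so. Each ancestry group got a single weight per sex, which left Europeans and their larger volumes dominating the oldest data. The age curve seems to have absorbed this, although that explanation is unproven.

At average height, the new FVC prediction tops the old European one from roughly 78 in women, but only from 91 in men. My volunteers fall right between those ages. Most women should lose points while many men gain a little, so changing the reference could create or erase our sex difference.

I'll locate the crossings at our actual heights, since taller people cross earlier. Next I'll rescale each percentage by old prediction / new prediction and estimate the gap again. Then I'll repeat that with GLI 2012 Other, which averages the four groups while retaining their age trajectory. If the answers disagree, both go in the paper. Reference data are too thin at these ages for me to declare either correct.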